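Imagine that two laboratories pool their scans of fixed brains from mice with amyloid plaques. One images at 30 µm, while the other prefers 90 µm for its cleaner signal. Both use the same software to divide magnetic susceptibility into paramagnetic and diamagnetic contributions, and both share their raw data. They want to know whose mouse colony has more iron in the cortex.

You might expect big voxels to shrink both contributions through cancellation. With DECOMPOSE-QSM, however, the diamagnetic magnitude falls while the paramagnetic mean rises. Identical cortex can look richer in iron.

So bring everyone to 90 µm before reconstruction. Trim the fine scans' k-space at an unchanged field of view, then unwrap, remove background, invert each echo and decompose again, holding physical kernel sizes constant. Blurring the final maps won't reproduce the bias. The evidence here is narrow, so check how far your own values move, and only then compare colonies.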